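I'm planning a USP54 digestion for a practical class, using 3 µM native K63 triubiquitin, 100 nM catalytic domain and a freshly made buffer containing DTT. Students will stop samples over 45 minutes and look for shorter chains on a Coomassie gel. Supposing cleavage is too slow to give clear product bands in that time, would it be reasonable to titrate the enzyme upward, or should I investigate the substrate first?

Go ahead and titrate. I would question the substrate first if it were fluorescently labeled. In particular, the USP54 catalytic domain cuts K63 triubiquitin more slowly after FlAsH labeling, and adding protein can hide that misleadingly low activity. One then checks labeled against unlabeled chains in otherwise identical reactions and, if necessary, tries TAMRA–maleimide on a single cysteine at the proximal ubiquitin's C-terminal end. Your chains are native, and Coomassie touches them only after the reaction is over. There is no dye in the tube to distort the rate.

Try 100, 300 and 900 nM enzyme, keeping the substrate at 3 µM and working at the temperature of the teaching lab. Include an enzyme-free tube, and equalize the storage buffer carried into each reaction. Stop aliquots in SDS sample buffer at 0, 5, 15, 30 and 45 minutes. Look for triubiquitin fading as diubiquitin and monoubiquitin accumulate.

Give the class the lowest concentration that shows this progression clearly within the session.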